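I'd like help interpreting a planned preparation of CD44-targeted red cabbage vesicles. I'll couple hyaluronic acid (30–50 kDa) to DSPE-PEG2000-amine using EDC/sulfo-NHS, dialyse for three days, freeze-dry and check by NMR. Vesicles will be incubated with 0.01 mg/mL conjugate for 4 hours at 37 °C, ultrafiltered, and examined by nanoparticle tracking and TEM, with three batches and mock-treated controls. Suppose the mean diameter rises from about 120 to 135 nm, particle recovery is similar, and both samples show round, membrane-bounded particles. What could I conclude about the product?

The first alternative I'd consider is that the conjugate forms its own particles. At 0.01 mg/mL it is roughly 0.2 µM, and its very large, charged head group should discourage assembly. Any ordinary micelles would probably be tens of nanometres across and scatter too weakly to track well. Larger aggregates would have to contribute a sizeable share of the count to shift the mean by 15 nm. Similar recovery and membrane-bounded particles in both samples make that unlikely, and a conjugate-only sample would check it cheaply.

The other question is what has attached. Dialysis can retain both free hyaluronic acid and unreacted lipid, so seeing both by NMR does not by itself prove coupling. However, PEG2000 alone would add only a few nanometres per side, probably less at this dose. Your increase of about 7.5 nm per side is reasonable for a partial layer of hydrated 30–50 kDa chains, which conventional TEM would barely show.

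If the shift holds across the three batches, you can conclude that treatment gives intact-looking, modestly larger vesicles without substantial loss or gross aggregation, most likely because the conjugate has inserted and formed a hyaluronic acid coat. I'd confirm this by checking that hyaluronic acid co-elutes with vesicles on size exclusion and that hyaluronidase reverses much of the increase, using an uncoupled mixture as a comparison. Coating density and CD44 targeting remain unmeasured. For targeting, show increased uptake by CD44-positive cells that falls with excess free hyaluronic acid or CD44 blockade.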